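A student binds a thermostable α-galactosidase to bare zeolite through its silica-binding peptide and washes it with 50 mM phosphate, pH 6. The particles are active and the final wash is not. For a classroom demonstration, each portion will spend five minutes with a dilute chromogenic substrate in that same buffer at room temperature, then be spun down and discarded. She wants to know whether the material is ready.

**When would further treatment be needed?** Repeated hot reactions call for permanent retention. Because peptide binding is reversible and bare zeolite lacks amines, that requires a protein network, which can take about 10% glutaraldehyde in a short, cold step.

**Does that apply here?** No. Each portion is used once, at room temperature, in a wash buffer that the peptide alone withstands.

**What should she do?** She should use the particles as they are, alongside an enzyme-free zeolite blank, and read the supernatant's colour. Crosslinking would add work and clumping without helping the demonstration.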